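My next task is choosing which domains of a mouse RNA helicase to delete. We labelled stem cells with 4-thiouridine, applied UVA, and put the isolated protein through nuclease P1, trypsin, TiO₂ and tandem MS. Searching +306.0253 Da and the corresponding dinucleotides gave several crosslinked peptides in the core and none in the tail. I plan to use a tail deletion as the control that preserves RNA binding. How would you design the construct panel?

Your spectra come from peptides that keep a scrap of RNA after crosslinking and digestion, and they are identified only if that scrap's mass is listed. P1 leaves one 5′-phosphate, but the predominant scrap can be a lone nucleotide with two, possibly through dinucleotide breakdown. Your settings miss that species, so the tail may yet contact RNA.

Before ordering constructs, reprocess the files with +385.9916 Da (C9H12N2O11P2) added to your current masses. Use cleavable adducts on all residues, at least two missed cleavages and a 1% false discovery rate, with protein phosphorylation switched off. Count the forms yourself, because little is known about their proportions outside yeast.

Any new tail match could instead be a phosphopeptide carrying the monophosphate. Look for multiple fragments with unphosphorylated serine, threonine and tyrosine. Also treat a matched preparation with lambda phosphatase. Loss of conventional phosphopeptides with retention of the new class supports two phosphates on the nucleotide, although each site still needs its own fragment evidence.

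Then redraw the map and mutate each supported region. Even if the tail stays blank, measure the deletion's RNA binding before calling it a control.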